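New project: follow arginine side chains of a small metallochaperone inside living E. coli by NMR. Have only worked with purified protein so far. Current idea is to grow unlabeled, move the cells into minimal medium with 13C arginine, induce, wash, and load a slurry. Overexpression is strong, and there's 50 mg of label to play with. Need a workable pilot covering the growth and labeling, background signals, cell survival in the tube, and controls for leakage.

Your plan should work, using about 5 mg per culture.

1. Grow two 50 mL LB cultures, one with empty vector, to OD600 0.7. Wash into equal volumes of M9 with 100 mg/L labeled arginine (120 mg/L of the hydrochloride). To save label, cut the volume, since incorporation can fall steeply below about 80 mg/L. That threshold may vary, so check your incorporation by MS.
2. After 15 minutes, induce with 0.5 mM IPTG for three hours at 30 °C.
3. Wash twice at 2,000 g and load a 25% slurry in M9 salts with 10% D2O.
4. Record 30 minute carbon HSQCs at 25 °C against purified protein. The empty vector sample identifies free arginine and metabolites.
5. Finish within three hours, plating before and after and aiming for 90% survival.
6. Immediately pellet the cells and record the supernatant identically, since leaked protein can dominate.

If peaks are missing, check cleared lysate. Their return suggests intracellular binding or slow tumbling.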